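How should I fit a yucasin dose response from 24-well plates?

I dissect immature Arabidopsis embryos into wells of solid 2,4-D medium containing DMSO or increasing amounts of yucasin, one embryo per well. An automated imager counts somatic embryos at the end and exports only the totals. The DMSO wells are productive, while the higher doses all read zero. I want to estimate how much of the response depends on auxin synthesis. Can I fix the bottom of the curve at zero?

The usual fit treats every zero as blocked embryogenesis, but plating freshly dissected embryos straight onto yucasin can kill them all. Your imager would report the same zero, however healthy the DMSO wells were. Until survival is confirmed, this run is inconclusive.

Repeat it with one day on 2,4-D medium without yucasin, then move every explant, controls included, into its test well. Score survival and growth separately, and fit only doses that leave the tissue alive. The lethality is thinly documented, so include some directly plated wells to check it yourself.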